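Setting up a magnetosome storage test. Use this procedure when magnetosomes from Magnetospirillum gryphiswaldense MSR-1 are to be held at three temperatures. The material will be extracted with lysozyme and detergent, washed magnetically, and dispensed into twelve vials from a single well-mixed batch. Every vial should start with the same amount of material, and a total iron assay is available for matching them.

1. Check what is being compared. Whole cells persist after incomplete enzymatic lysis, so iron can mislead when ranking different extractions. These vials share one batch, so any bias is the same in each.
2. Mix the stock before every withdrawal, because settling would make the portions unequal.
3. Digest a sample in acid and measure total iron to obtain the stock concentration.
4. Divide the desired iron per vial by that concentration and dispense that volume. Matching needs no cell count, so go straight on to the storage test.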